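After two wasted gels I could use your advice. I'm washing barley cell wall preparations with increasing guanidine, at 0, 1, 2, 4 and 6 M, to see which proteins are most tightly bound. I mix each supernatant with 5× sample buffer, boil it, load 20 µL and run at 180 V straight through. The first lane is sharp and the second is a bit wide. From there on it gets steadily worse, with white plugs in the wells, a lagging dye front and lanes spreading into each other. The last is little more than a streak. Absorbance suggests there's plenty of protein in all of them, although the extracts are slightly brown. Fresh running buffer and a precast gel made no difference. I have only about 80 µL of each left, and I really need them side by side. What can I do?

The guanidine is almost certainly precipitating your SDS. That makes the white plugs, while unequal salt spreads the lanes. Protein can still enter the gel, so try matching the salt and flushing the wells.

1. Bring 10 µL of each to 3 M. Add 6, 4 and 2 µL of 8 M guanidine to the 0, 1 and 2 M washes, and 3.3 and 10 µL of water to the 4 and 6 M. Top all up to 20 µL with 3 M.
2. Add 5 µL of 5× sample buffer, boil and promptly load equal volumes on a Laemmli gel. Treat empty wells alike, using 3 M guanidine as the sample.
3. Run at 80 V until plugs form and the dye enters the stack. Flushing earlier risks losing sample.
4. Power off, flush the wells, replace the running buffer and finish at 120 to 150 V.

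Recovery is uncertain, so first try a known protein mixture with and without guanidine, in well-separated lanes.

The brown color is probably phenolics, which inflate absorbance at 280 nm, so you may have less protein than you think. Silver stain if Coomassie is faint.

If lanes stay poor, add 270 µL of cold absolute ethanol to 30 µL of each, leave at −20 °C for at least an hour, and spin cold at top speed for 15 minutes. Wash the possibly invisible pellets twice with cold 90% ethanol, air-dry briefly, dissolve in 20 µL of 1× sample buffer, heat and spin. If they won't dissolve, use sample buffer with 8 M urea without boiling, and if recovery is poor, microdialyze the reserve against 8 M urea instead.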